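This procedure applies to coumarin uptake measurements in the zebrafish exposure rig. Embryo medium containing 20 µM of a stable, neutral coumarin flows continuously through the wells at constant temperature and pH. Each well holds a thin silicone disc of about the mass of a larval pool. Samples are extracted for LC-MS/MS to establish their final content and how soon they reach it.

1. Use the standard plateau model. It can fail in live week-old larvae, whose uptake and clearance may shift enough to lower drug levels overnight. These wells contain silicone, which has no such physiology, so passive partitioning governs loading.
2. Remove triplicate discs at intervals from 5 minutes to 18 hours. Early samples define the rate, while late ones define the final content.
3. Rinse and blot each disc in the same way, because adhering medium adds to the signal.
4. Weigh and extract the discs, using standards that cover levels well above the bath. Silicone can concentrate lipophilic compounds.
5. Assay the outflow, since the model requires a steady supply.
6. Fit C(t) = Cmax × (1 − exp(−kt)), and report Cmax and the half-time, 0.693/k. Inspect the residuals and sample longer if the curve has not flattened, because diffusion through silicone can be slow.
7. Apply the result to discs only. Overnight declines in fish are seen inconsistently across laboratories, so check any live exposure with its own time course.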